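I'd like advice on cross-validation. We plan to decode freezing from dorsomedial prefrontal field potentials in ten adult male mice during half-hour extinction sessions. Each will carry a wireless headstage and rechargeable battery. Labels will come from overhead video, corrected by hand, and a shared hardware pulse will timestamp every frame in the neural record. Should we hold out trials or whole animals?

Drift between video and wireless data is the usual worry, but your shared pulse takes care of it. I'm more concerned that the device collecting the predictors can also disturb the labels. When that happens, training and test sets inherit the same error, and no split reveals it.

Probably because of the weight, even adult males may hold still with the headstage braced on the floor or wall, nose down or head tipped. Hand correction can't tell whether they are freezing or resting. Your decoder could thus earn a fine score for detecting mere immobility. How often this occurs is poorly documented, but it can prevent freezing from being scored at all.

Hold out animals if you want to generalise to new ones, but first find out whether you can have labels. Film habituated, unconditioned mice for thirty minutes, equipped and unequipped, with an added side camera. If the device produces propping or unusual immobility, lighten or counterbalance it and repeat. If doubtful bouts remain common, drop the decoder, compare tones with baseline, and measure freezing in a separate cohort without headstages. Don't substitute labels drawn from the prefrontal 4 Hz rhythm, since decoding those from prefrontal activity would be circular.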